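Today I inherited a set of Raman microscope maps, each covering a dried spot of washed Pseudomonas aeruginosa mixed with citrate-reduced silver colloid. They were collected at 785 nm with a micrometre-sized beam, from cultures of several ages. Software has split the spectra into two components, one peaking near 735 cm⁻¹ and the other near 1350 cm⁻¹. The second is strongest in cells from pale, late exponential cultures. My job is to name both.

First I will compare ring-averaged spectra from each culture age, at matched cell density, with both pyocyanin and nucleobase standards on our colloid. Calling both components purines would assume that washing excludes pigment, yet drying appears to release what cells contain. Pyocyanin can dominate late exponential samples and be negligible once the broth is green, so pale cultures exclude nothing. Evidence for this is thin, so I will check the filtered final wash and supernatant from undried cells in colloid. Bands appearing only with dried cells would support release.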